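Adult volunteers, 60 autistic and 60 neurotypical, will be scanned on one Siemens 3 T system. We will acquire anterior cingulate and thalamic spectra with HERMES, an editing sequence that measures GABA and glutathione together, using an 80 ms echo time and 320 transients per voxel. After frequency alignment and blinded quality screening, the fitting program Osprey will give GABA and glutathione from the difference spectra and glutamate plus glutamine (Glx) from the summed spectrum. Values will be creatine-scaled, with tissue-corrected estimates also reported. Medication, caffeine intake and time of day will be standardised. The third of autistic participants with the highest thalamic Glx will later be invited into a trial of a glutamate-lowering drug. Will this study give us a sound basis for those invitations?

Choosing the highest third requires a dependable ranking of individuals, which is more demanding than detecting a difference between group means. Errors that average out across sixty people still determine who crosses the cutoff.

Using one scanner and standardising medication, caffeine and timing removes several sources of variation. Frequency alignment and blinded screening deal reasonably with drift and visibly poor spectra. Creatine scaling could make someone with low creatine appear high in Glx, and voxel composition varies, but the tissue-corrected estimates offer a check on both, provided they are water-referenced.

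The Glx signal itself is less secure. By 80 ms, much of it has decayed, and coupling between protons has reshaped the glutamate and glutamine multiplets. The editing pulse near 1.9 ppm also perturbs their neighbouring resonances in half the transients, and those transients enter the sum. Osprey can model the nominal sequence, but individual differences in relaxation, frequency offset and linewidth can still pass into the fitted amplitude. The thalamus is particularly difficult because it lies far from the receive coils and its iron broadens the lines. Averaging 320 transients reduces random noise without removing these errors, so a clean spectrum need not give the same ranking as a conventional short-echo measurement. Findings on how closely the two agree are mixed across laboratories.

Nothing in the design measures how well that ranking holds. For illustration, if repeat measurements correlated at 0.5, only about eleven of the twenty selected people would be in the top third again, compared with about seven by chance. Their values would also fall halfway back towards the mean without treatment, which could resemble a drug response.

As designed, the study is not a sound basis for invitations. The risk of substantial misclassification is credible, although its size is uncertain. Keep HERMES for GABA and glutathione, add a short-echo thalamic acquisition for Glx, and repeat that acquisition on another day in the autistic participants. Invitations should rest on the average of those two measurements, provided they agree adequately.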